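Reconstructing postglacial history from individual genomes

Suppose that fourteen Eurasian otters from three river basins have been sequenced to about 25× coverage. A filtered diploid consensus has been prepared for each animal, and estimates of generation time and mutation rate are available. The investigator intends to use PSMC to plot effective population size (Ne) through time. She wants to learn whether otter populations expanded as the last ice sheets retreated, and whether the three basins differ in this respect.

A single run per otter could show a boom and crash that never happened, because PSMC can greatly inflate Ne in one recent interval. Splitting the first interval for every animal is also unsafe, since it can cure one genome and put a spike into another. Plausibly, merging forces one size onto a changing history, while splitting leaves each parameter with fewer informative events. The choice must therefore be made genome by genome.

1. Fit each otter with `-p "4+25*2+4+6"`, `-p "2+2+25*2+4+6"` and `-p "1+1+1+1+25*2+4+6"`, changing nothing else. The unsplit run is essential, because both split runs may share an artifact.
2. Overlay the three curves. A lone recent spike that vanishes under any pattern is probably false.
3. Keep, for each otter, the pattern that minimizes such spikes. A practical score is an interval's Ne divided by that of its higher neighbor, although no cutoff has been validated. If all runs are clean, keep the unsplit one. Do not penalize broad rises or favor the history you expected.
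4. Confirm that older history agrees across patterns and that selected curves are similar within basins. Bootstrap each genome under its selected pattern.
5. Leave a period unresolved if its spike survives all three runs. Consider growth, structure or admixture only for features that span several intervals and withstand the comparison.
6. Publish the selected curves, the rule and each animal's pattern, with the alternatives in a supplement. Claim recent differences only if they also appear under a shared pattern.

Changing the mutation rate or generation time merely rescales the axes and cannot remove a spike.

Support for this procedure is limited to one mammal species of unknown true history, so the smoothest curve is not necessarily correct. No pattern makes roughly the last thousand generations reliable. Check the younger part of the curves with a multi-genome method such as SMC++.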